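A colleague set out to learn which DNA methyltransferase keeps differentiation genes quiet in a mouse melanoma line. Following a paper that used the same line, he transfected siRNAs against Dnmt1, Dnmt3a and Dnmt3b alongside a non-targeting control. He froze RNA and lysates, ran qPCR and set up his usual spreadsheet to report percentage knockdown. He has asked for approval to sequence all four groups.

A gene list from these samples could credit targets to an enzyme the cells never made. The spreadsheet will return a percentage even from two background signals, and siRNAs can alter unintended transcripts regardless.

Cancer lines can lack widespread chromatin enzymes despite published phenotypes. Human HepG2 cells, for instance, carry NSD1 mRNA at no more than about 1% of TBP, so silencing it there probably yields just noise and off-target effects. Nothing yet shows whether this melanoma line has a similar gap.

Approval should wait for three checks. First, he should find each gene in two untreated RNA-seq datasets, divide by the protein-coding total and multiply by a million. He should compare with Tbp and question values under about 1. Second, he should examine raw Ct values from his control cells beside an expressing mouse line and a reaction lacking reverse transcriptase. Third, he should blot his lysates for correctly sized bands that disappear on knockdown, since scarce RNA does not prove absent protein.

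Any undetectable enzyme should give up its libraries to independent siRNAs against the others.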